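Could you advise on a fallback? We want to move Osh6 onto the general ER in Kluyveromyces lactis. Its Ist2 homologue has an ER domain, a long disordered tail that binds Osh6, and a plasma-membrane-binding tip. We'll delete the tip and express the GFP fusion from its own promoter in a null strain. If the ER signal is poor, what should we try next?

You're counting on a deleted part having had just one job. Parts often support several functions, so their combined loss gets blamed on one. Alanine substitutions meant to prevent phosphorylation, for instance, can also loosen nearby partner binding, probably by removing contacts, and so inflate phosphorylation's importance.

Your tip may also keep the protein usable. You could then mistake a shortage of working protein for an effect of moving Osh6.

In budding yeast, Ist2 lacking this tip can mislocalize and apparently aggregate. A substitute plasma membrane anchor rescues it, so the tail seems to need both ends held. Labs' results are mixed, and your species may differ, so image several transformants beside full-length protein and an ER marker. If dimness or stray puncta recur, stop screening colonies. Try grafting just the Osh6-binding region onto a reliable ER resident, with a spacer of about 40 residues. That design is untested, so look for a nuclear ring and check Osh6 recruitment separately.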